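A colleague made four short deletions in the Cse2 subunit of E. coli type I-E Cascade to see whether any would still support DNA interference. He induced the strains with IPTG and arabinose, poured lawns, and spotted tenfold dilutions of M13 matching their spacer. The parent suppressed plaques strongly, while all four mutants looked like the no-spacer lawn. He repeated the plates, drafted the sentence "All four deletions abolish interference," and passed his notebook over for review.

The plates support the statement that these mutants give no detectable M13 protection. They do not show that interference is gone. A partly working Cascade may fail completely against phage and yet cut plasmid transformation severalfold. The likely reason is that a plaque gets many infection cycles in which to overcome defence, while a transformant depends on establishment in one cell. Repeating the lawns cannot remove that limitation, and neither can the impressive performance of the parent.

He should keep the strains and change the challenge, as follows.

1. Build three plasmids compatible with the resident ones: an empty vector, the vector with the protospacer and a working PAM, and that same construct with a first-position seed mismatch known to escape.
2. Grow the mutants, parent and no-spacer control in 1 mM IPTG and 1 mM arabinose, and only then make them competent. Cascade has to be there when the DNA enters.
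3. Electroporate roughly 10 ng of each plasmid separately and plate on its antibiotic, using no fewer than three independent cell batches.
4. Express the counts as colonies per microgram. Calculate I = log10(empty-vector efficiency / target efficiency) batch by batch to remove competence differences, then deduct the no-spacer value to allow for unequal DNA preparations.
5. Confirm that the parent comes out around 2 and that no strain distinguishes the escape construct from the empty vector.

A deletion that reproducibly and specifically lowers target transformation beyond the control scatter retains activity, even if it is far weaker than the parent. He can report no detectable interference where the confidence interval includes zero but excludes about 0.5, and should repeat anything unresolved. That threefold bound is a suggested convention. The case for this assay also rests on few examples, so testing a known weak variant alongside would strengthen any negative conclusion.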